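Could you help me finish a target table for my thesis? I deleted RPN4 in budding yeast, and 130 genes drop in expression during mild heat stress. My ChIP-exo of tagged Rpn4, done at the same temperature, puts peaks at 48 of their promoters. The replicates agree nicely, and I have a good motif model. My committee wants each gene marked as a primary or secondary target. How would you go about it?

The usual answer would be 48 primary and 82 secondary, but that assumes ChIP sees everything bound. For another yeast regulator, it loses something like a third of sites, frequently beside transcription starts. Your rate could differ, so see how many independently proven Rpn4 targets you caught.

Next, find a good published ChIP dataset. It could rescue many genes, though coming up empty twice doesn't show that a promoter is unbound.

Run your motif across all 130 promoters, reaching about 100 bp past each start. Write "likely direct" where a promoter peak covers a motif, ignoring smears across gene bodies, and "likely indirect" only where both are absent. Most importantly, give your committee a third category, "candidate direct," for motifs without peaks.

Some matches will be accidental, so test those candidates, beginning with proteasome genes and proximal motifs. Mutate the motif, or use UV footprinting, which compares pyrimidine dimers in irradiated cells and naked DNA without any crosslinker or antibody. A real footprint should vanish in your deletion strain. It demonstrates occupancy only, and faint ones can slip through.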